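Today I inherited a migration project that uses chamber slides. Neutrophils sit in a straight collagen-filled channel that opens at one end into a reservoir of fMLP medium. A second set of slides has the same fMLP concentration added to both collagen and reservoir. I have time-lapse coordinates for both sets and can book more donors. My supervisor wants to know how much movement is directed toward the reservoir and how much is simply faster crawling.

Most people would start by subtracting the second set's directional velocity from the first's. But equal added fMLP need not mean equal free fMLP. If collagen adsorbs some, those slides retain a weak gradient toward the reservoir, and I would subtract real chemotaxis. A drift of 0.5 µm/min would cost a quarter of a 2 µm/min response. Choosing the reference therefore matters most.

1. For each donor, I'll put fMLP in the reservoir only (gradient), nowhere (baseline), both compartments (uniform), and the collagen only (reversed).
2. I'll keep one frame interval and track embedded stationary beads. Very short intervals let jitter inflate speed, while long ones miss turns.
3. I'll fix one analysis window from pilot time courses, since the response can fade within minutes.
4. With x increasing toward the reservoir, I'll calculate v = mean[x(t+Δt) − x(t)]/Δt and s = mean(step length)/Δt. The chemotactic index is v/s.
5. After confirming that baseline v is near zero, I'll estimate chemotaxis as v(gradient) − v(baseline), with confidence intervals across donors.
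6. I'll estimate faster crawling as s(uniform) − s(baseline).
7. I'll check that reversed slides give negative v. The magnitude can differ because exposure histories differ.
8. Baseline cells barely move, so they cannot expose artifacts that require motility. I'll randomly rotate stimulated tracks about their starting points, away from walls and the gel edge, and check that observed v exceeds the resulting distribution.
9. I'll report v(uniform) separately. If it is positive, v(gradient) − v(uniform) is conservative, and a null difference won't rule out chemotaxis.

The evidence for this drift is slim and comes from collagen droplets. Adsorption is untested, and consumption or edge effects could contribute, so I'll measure drift in these slides without borrowing a fixed correction. If there is none, or I verify that free fMLP is uniform, simple subtraction will do.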